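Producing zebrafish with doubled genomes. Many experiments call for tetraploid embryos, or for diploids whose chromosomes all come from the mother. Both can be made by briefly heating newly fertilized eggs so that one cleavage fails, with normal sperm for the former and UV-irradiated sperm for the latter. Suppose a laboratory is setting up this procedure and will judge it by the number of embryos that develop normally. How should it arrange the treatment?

Most beginners copy an established start time, about 12 or 22 minutes after fertilization, expecting heat to be equally harmful at any moment before zygotic transcription. In fact, among embryos that stall and then cleave normally, development is best after a start at 18 minutes.

Fertilize in vitro, hold at 28 °C, and heat to 42 °C for two minutes. Share several clutches equally among starts at 12, 16, 18, 20, 22 and 24 minutes. Count normal tetraploids at one day, or gynogenetic diploids with swim bladders, per egg treated. This denominator matters because the advantage is known only for selected embryos, and fewer could be reaching selection.

Why should 18 minutes be special? The likely answer is that the heat arrives as pronuclear fusion is ending and before first prophase. The fit is imperfect, as 20 minutes also precedes prophase yet is poorly tolerated, and the underlying mechanism has not been identified.

Adopt 18 minutes or an adjacent time if it yields the most per egg. Failing that, retain the established time.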